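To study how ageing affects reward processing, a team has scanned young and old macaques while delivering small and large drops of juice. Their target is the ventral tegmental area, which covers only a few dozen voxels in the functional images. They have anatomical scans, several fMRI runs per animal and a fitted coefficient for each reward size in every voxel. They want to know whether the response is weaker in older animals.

Each voxel's coefficient mixes the target's response with neighboring tissue, vessels and noise. For an outline M and selection rule S, percent signal change is

A(M, S) = 100 × mean condition coefficient / mean baseline signal,

with both means taken over the same selected voxels.

Write this as A = T + b(M, S), where T is the true response and b is measurement error. Taking old minus young group means gives ΔA = ΔT + Δb. Simply tracing the region and averaging its strongest voxels assumes that Δb is zero. Yet the top tenth contains only a handful of voxels, and moving the boundary can replace them all. Nothing guarantees equal consequences at both ages.

Since T does not depend on the analysis, varying M exposes changes in b. Build an atlas template mask and individual masks drawn blind to age, declaring the primary analysis beforehand.

Since b also depends on S, take the top 10% within each mask both by each condition's t-statistic and by one omnibus F-test of all conditions against baseline. The F-selected set holds tissue constant, so use it for comparing rewards and for connectivity. Selection also favors lucky noise, so add a whole-mask average or select from independent runs.

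With animals and model fixed, report group means, ΔA and its confidence interval for every combination, changing one choice at a time. Then, holding S constant, calculate for each animal

D = A(drawn, S) − A(template, S).

T cancels, so comparing D between ages directly tests whether the outline affects the groups unequally. Merely losing significance cannot show this. If methods disagree, compare mask volume, registration and temporal signal-to-noise between ages, and inspect where the selected voxels lie.

D cannot reveal which mask is right or supply a correction. State an age effect firmly only if its direction and rough size hold across outlines, and otherwise call it method-dependent. The suggestion that outlines matter most rests on slim evidence from the human inferior colliculus, so this calculation is how you find out for macaques.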